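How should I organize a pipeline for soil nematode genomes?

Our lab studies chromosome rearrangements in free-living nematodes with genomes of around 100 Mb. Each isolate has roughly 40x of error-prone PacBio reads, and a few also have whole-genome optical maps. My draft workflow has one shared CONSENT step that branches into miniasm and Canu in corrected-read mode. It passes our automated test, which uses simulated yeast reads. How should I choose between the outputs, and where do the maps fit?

Move the branch point ahead of CONSENT, so that Canu corrects the raw reads itself. This matters far more than the maps. On genomes like yours, your current wiring risks an NGA50 some ten to thirty times lower, and real reads may leave you a third short of the genome. Meanwhile, the miniasm branch can look perfectly healthy. Your yeast test shows that the software runs, but small genomes can disguise this problem, and simulated reads can put the assemblers in the wrong order.

Here is how I would choose.

1. Take a real isolate and run raw reads through full Canu.
2. Keep CONSENT followed by miniasm as another candidate.
3. Add miniasm on raw reads, then polish. Correcting beforehand helps miniasm on some datasets and fragments it on others.
4. Score contiguity and base accuracy, using NGA50 and misassembly counts where you have a suitable reference. Miniasm may well come out ahead.
5. Sum all contigs, then just those longer than 50 kb. Each sum should approach 100 Mb, and the second falls especially far in a collapse.
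6. Replace any collapsed Canu assemblies from the old workflow with raw-read runs before experimenting with thresholds.

For isolates with maps, start from the corrected-read miniasm contigs.

1. Cut them computationally at the enzyme's sites and align them to the map, accepting even poor scores.
2. Give the map fragments sequential numbers, separately for each chromosome.
3. Tag reads with the fragments their best contig alignments span, skipping reads whose contig has no placement.
4. Renumber within chromosomes so that unused tags leave no gaps.
5. Run Kermit to remove overlaps lacking shared or adjacent tags. Disable label propagation to avoid losing sequence.

The expected map benefit is modest and rests on idealized maps, so compare with and without guidance. The Canu caution also has a slim evidence base, and isn't established for other correctors, HiFi or Nanopore.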